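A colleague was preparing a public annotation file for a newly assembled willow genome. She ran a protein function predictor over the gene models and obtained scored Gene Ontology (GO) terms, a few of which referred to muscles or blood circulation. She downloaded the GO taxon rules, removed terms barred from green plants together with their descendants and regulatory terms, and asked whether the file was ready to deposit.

Most people would start with this same deletion, but it takes valid botany with it. Regulation of vasculature development, for instance, is used for plant genes even though the regulated process has been restricted to vertebrates. How often such conflicts occur is unmeasured, so she should count them in her release while rebuilding the file.

1. Gather experimentally supported terms from all green plants. This breadth matters greatly: expect roughly ten thousand terms, whereas willow alone would miss common functions.
2. Include terms constrained to plants, even those without annotations.
3. Add every ancestor, noting which terms introduced it.
4. Flag taxon conflicts and read the annotations behind each. Keep real plant processes even under forbidden parents, and keep effects on other organisms if useful. Reject apparent computational predictions bearing manual evidence codes, then recompute the ancestors.
5. Expect valid terms to bring in some animal ancestors. Following only "is a" and "part of" links, or retaining these ancestors but hiding them from outputs, is reasonable though untested.
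6. Return to the unfiltered predictions. Replace each term outside the set with the most specific allowed ancestor along every upward path. There may be several. Store the original and mark the replacements as hypotheses.
7. Justify every experimental annotation lost, and trace each surviving animal term to its source.
8. Search the exclusions for real plant functions that nobody has yet annotated, and restore them by hand where needed.

This should preserve more detail than a plant slim, with fewer implausible labels than the full ontology. That expectation rests on worked plant examples, and coverage would be poor in a clade with little experimental annotation. Better prediction accuracy has not been shown, so she should evaluate against held-out experimental annotations before claiming it in the release notes.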